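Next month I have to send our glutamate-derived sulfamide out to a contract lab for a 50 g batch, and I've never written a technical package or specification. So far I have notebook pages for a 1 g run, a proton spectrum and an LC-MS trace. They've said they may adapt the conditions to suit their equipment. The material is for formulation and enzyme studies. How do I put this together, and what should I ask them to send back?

Write a short package containing the procedure, a specification and a list of deliverables. First repeat the preparation from your own write-up, ideally at 5 g, since that exposes missing details and gives you a reference sample to send.

Give the compound's identity, stereochemistry and salt form, then each step with quantities, reagent grades, temperatures, addition times, endpoint checks and yields. Attach your spectrum and LC-MS method. Flag exotherms, hazardous reagents, failed attempts and any chromatography, which they will want to replace with crystallisation. Say that it is non-GMP research material and that 50 g means the amount delivered, corrected for assay.

A sensible starting specification is identity by proton NMR, carbon NMR and MS, HPLC purity of at least 98%, no single impurity above 0.5%, and unwanted stereoisomers below 1%. Check that your own sample can meet it. With two stereocentres, look for doubled carbon signals and spike in the diastereomer to prove that your HPLC separates it, since its mass is identical. Ask for quantitative NMR assay, Karl Fischer water, residual solvents against ICH Q3C, counterion content and any metals used, since traces can inhibit enzymes. Glutamate derivatives can racemise or cyclise to pyroglutamates, so request a chiral method and a check for cyclised material. For formulation, get powder diffraction and DSC as reported results, because a different solid form can change solubility.

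Let them adapt stirring, concentration and equipment, but require written approval for changes to the route, base or its amount, temperature limits, reaction times, final solvent or salt form. Long heating of a sulfamoyl oxazolidinone with excess base can scramble glutamate's configuration, probably by alpha deprotonation. If that is your route or their proposal, prefer making the sulfamoyl chloride without base and coupling it cold and briefly, and get the isomer ratio on crude and purified product either way. Have them run a 5 g trial by their intended process, and test it in your enzyme assay before authorising the rest. If starting material is expensive, two half batches spread the risk.

They should return a single blended lot with a certificate of analysis, raw data, analytical methods, the procedure as actually run, a safety data sheet and retained intermediates. Ask for several small bottles so the bulk stays dry. Before sending anything, get a confidentiality agreement signed, and settle who owns process improvements and who pays for a failed batch.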